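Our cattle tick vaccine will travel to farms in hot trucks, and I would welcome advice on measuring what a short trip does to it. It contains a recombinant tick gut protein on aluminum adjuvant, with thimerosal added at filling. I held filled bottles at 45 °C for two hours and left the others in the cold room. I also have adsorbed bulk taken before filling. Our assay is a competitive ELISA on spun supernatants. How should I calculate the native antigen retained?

The natural first move is to build a standard curve from the bulk, then divide the hot result by the cold one. That division may leave a bias. Only your bottles carry thimerosal onto the plate, where it can lower the signal ceiling and change the slope, seemingly by acting on coating protein or antibody. Lost signal is counted as antigen, and unequal curve shapes make the error vary with concentration.

Calibrate with a cold-room bottle from the same fill instead.

1. Assay cold and heated bottles together at identical dilutions. Include the bulk to see whether its shape differs.
2. Model the cold bottle as signal = bottom + (top − bottom)/(1 + (x/EC50)^slope), using nominal concentration for x.
3. Refit for each heated bottle, allowing only EC50 to change.
4. Take 100 × cold EC50/heated EC50 as the percentage retained.

The evidence does not extend to tick antigens or exposures this long. Inspect the heated fits, and demand 80–120% recovery from known dilutions with relative standard deviations of 20% or less.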